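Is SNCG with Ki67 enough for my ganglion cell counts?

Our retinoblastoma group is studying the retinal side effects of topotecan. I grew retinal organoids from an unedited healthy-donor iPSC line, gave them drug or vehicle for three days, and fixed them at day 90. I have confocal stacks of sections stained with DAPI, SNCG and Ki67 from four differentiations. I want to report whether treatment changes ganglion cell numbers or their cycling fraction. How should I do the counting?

Your organoids come from an unedited healthy-donor line, so both groups have working RB1, and your panel is suitable. SNCG counts become misleading in RB1-deficient human organoids or retinoblastoma, where tumor-like cone precursors proliferate and express ganglion markers. That material needs a cone marker read in the same cell. Your cultures have no such tumor population, so you can count the stacks you already have.

1. Code the files so that you are blind to treatment. Use sections taken at regular intervals through each organoid, and apply one rule for choosing retinal regions.

2. Set thresholds from your staining controls, and keep them the same for drug and vehicle within each batch.

3. Go through each stack and count a ganglion cell when SNCG-positive cytoplasm surrounds an intact nucleus. Ignore isolated processes. Expect most of these cells to lie basally.

4. Score Ki67 in that same nucleus. Use individual planes, because a projection can place a dividing progenitor on top of a neuron.

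5. Calculate the cycling fraction as SNCG+Ki67+ cells divided by all SNCG+ cells. It should be close to zero with vehicle, since ganglion cells are normally postmitotic. Nearby Ki67-positive progenitors show that the stain worked.

6. Report ganglion cells per length of retinal epithelium and, if your sampling allows, estimated numbers per organoid. A percentage of all nuclei is insufficient by itself, because topotecan can kill dividing progenitors and shrink the denominator.

7. Combine sections into one value per organoid, then compare drug with vehicle within each differentiation. Show all four differentiations, and give the effect with its confidence interval.

If treated organoids contain fewer SNCG-positive cells than their age-matched vehicle controls, report that as a reduction in ganglion cells. Matching the age matters because organoids gradually lose these neurons even without treatment.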